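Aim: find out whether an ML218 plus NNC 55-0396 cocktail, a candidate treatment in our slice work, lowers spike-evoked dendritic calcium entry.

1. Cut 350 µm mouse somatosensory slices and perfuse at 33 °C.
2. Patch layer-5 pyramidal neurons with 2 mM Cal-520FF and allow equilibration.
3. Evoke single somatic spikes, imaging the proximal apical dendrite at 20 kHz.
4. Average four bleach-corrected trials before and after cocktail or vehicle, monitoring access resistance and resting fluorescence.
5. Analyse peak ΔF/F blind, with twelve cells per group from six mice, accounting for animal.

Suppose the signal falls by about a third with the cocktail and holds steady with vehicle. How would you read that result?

A smaller flash could reflect less calcium entering or a change in how the dendrite reports it, so I'll follow the cell from break-in. It fills with 2 mM indicator, which is a considerable added buffer. With a dissociation constant of roughly 10 µM, the dye has a binding ratio of around 200 and captures much of the incoming calcium. That distorts the natural free calcium transient, but suits a measurement of entry. One spike should leave it far from saturation, and imaging at 20 kHz catches the peak before much calcium is removed.

While waiting for the drugs, the neuron continues to be dialysed at 33 °C. Calcium channels could run down, more dye could arrive, and illumination could cause damage. However, vehicle cells undergo the same wait and light exposure, and their signal holds steady. Equilibration and bleach correction help further, while the monitoring would expose deteriorating access or a rising baseline that artificially shrinks ΔF/F.

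When the cocktail arrives, it may do more than block T-type channels. Depending on concentration, it could affect other calcium channels or alter the spike travelling into the dendrite. That would matter if the claim were that T-type channels carry a third of the influx. The stated question, though, is whether this treatment lowers spike-evoked entry, and either route would be a real reduction. Outright spike failure would be obvious in the patch recording.

I would go ahead as planned and read the result as the cocktail lowering single-spike calcium entry in the proximal apical dendrite by roughly a third under these conditions, with the mechanism left open. Given stable access and resting fluorescence, I am fairly confident that the risk of a measurement artefact is low.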